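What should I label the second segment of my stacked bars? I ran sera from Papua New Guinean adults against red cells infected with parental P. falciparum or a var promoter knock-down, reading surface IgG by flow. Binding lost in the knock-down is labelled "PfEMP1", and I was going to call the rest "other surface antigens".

About half of that segment could be PfEMP1 that escaped silencing. Remeasure it using a matched SBP1 knockout, or knock-down cells exposed to 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibited and washed. Keep the digestion gentle, since RIFINs reportedly tolerate this dose but not 1 mg/mL.

Your second segment becomes that background-corrected signal divided by the mock parental signal, and PfEMP1 fills the remaining bar. The trypsin approach has little validation and misses resistant variants, so confirm that binding levels off with dose and that RIFIN bands persist on a Western blot.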